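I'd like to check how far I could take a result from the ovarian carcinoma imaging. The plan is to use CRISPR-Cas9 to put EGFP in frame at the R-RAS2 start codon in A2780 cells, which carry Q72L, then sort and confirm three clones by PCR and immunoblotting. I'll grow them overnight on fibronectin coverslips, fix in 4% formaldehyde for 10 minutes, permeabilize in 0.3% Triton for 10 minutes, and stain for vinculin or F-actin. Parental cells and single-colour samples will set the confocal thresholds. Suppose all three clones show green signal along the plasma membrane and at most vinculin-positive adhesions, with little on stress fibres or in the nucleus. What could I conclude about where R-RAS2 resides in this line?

Let's start with the tag, since EGFP is about as large as R-RAS2 and could interfere with its function. To change our reading, it would have to redirect the protein. Membrane targeting depends on the lipid-modified carboxyl terminus, which our construct leaves free, and Ras-family proteins generally tolerate amino-terminal tags. We also keep the native promoter, limiting overexpression artefacts. Some change in signalling is possible, but it is unlikely to create adhesion targeting. Cleaved EGFP would give diffuse cytoplasmic and nuclear signal and a small band on our blot.

Next we can ask whether the imaging made the pattern. Our parental and single-colour samples cover autofluorescence and vinculin bleed-through, while the dim stress fibres argue against general sticking to actin-rich structures. Triton can extract some lipid-anchored protein after a short fixation, exaggerating the share at adhesions. However, the plasma membrane signal survives, so extraction is more likely to affect proportions or faint internal pools than the locations we see.

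We can therefore conclude that endogenously expressed, EGFP-tagged R-RAS2 resides at the plasma membrane and most focal adhesions in A2780 cells on fibronectin, with little on stress fibres or in the nucleus. Agreement across three clones makes this good evidence for where the native protein sits under these conditions. We would need the tagged allele's sequence to assign the signal specifically to Q72L protein, and separate experiments to say that the mutation causes this distribution or that R-RAS2 signals from those sites.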